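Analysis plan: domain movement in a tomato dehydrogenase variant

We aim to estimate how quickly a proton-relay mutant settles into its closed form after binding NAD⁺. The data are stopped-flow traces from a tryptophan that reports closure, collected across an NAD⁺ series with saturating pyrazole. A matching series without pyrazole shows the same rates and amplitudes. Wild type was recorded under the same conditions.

Relay mutations can distort this assay when the signal waits on a bound trap's deprotonation, a first-order step that saturation cannot speed up. Here the entire transient occurs unchanged without pyrazole, so its chemistry is not setting the rate, and additional traps are unnecessary.

We will therefore use the standard analysis. Each trace will be fitted to one exponential, and the rates to k_obs = k_open + k_close[NAD⁺]/(K + [NAD⁺]), assuming rapid initial binding. We will report k_close with its confidence interval, and only an upper bound for k_open if the intercept is unresolved.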